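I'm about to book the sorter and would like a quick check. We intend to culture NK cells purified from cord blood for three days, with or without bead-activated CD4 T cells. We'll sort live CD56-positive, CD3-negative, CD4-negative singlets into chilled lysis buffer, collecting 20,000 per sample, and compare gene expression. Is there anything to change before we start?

Look at how cells qualify for your tube. The rule presumes that certain markers stay confined to one lineage, but such exclusivity can lapse outside the circumstances where it was established. Hearing researchers meet this with the "neuron-specific" synapsin promoter, which can also be active in sensory hair cells after delivery to the gerbil cochlea, possibly because of the dose.

If T cell markers turn up on your NK cells, the sorter will send them to waste. You would probably sequence those least touched by T cells and underestimate the response, with no way to recover it afterwards.

Human NK cells kept with activated T cells can become CD3-positive, at around 6–40%, and CD4-dim. I can't give you a figure for cord blood, so run a pilot. Check purity, stain the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, and quench and wash before dividing them between conditions. Harvest with EDTA and pipetting, and see what share of labelled singlets your present gate rejects. For sequencing, sort live CFSE-positive singlets, leaving the CD3-positive and CD4-dim ones in.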